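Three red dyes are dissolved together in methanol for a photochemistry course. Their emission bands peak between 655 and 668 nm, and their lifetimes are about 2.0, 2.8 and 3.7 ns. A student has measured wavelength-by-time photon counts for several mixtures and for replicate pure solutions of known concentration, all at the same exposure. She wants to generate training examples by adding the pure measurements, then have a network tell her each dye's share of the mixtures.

**1. How should she prepare the network's input?**

She should give every usable wavelength's decay the same starting height. After subtracting background and cropping from the peak, she divides each reference by its concentration and forms M = Σ f_k P_k across all fractions. Next she drops dim, noisy channels, using one mask set where replicate lifetimes begin scattering. Only then does she compute X = M/A(λ), where A is that matrix's smoothed peak height per channel, and flatten X. Real mixtures get identical masking and scaling.

**2. Why is one divisor per matrix inadequate?**

It keeps the spectral shape, which networks appear to favor over subtler decay differences. Because these bands nearly coincide, a small mismatch between summed and real spectra can greatly inflate one dye's share and hide another.

**3. What would show that her model works?**

Only real mixtures of known composition would, since synthetic tests lack that mismatch. The approach has had little testing, so she should prepare standards in methanol, try both normalizations, and check that minor dyes are recovered.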